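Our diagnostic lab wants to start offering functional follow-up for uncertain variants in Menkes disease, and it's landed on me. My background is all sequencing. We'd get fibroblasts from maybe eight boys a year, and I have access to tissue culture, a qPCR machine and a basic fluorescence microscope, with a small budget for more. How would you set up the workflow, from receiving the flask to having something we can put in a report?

I'd build it around ATP7A RNA analysis and blotting, and send out copper testing.

1. Test for mycoplasma, confirm the variant and freeze early stocks. Run healthy and known Menkes controls throughout.
2. Do qPCR and cDNA sequencing, with and without cycloheximide (100 µg/ml, four hours) to expose nonsense-mediated decay.
3. Buy a blotting kit and quantify ATP7A (about 180 kDa), without boiling samples. Staining alone confuses mislocalisation with loss, because ATP7A is barely visible unless concentrated in the Golgi.
4. If protein is present, co-stain with TGN46 after copper chelation with bathocuproine disulphonate and, separately, after copper loading. Normal ATP7A leaves the Golgi after two to three hours in 200 µM copper chloride. No staining in either condition, despite a normal band, suggests failed Golgi localisation.
5. Refer unresolved cases for copper retention testing, since normal trafficking doesn't prove pumping.

Validate with known benign and pathogenic variants, repeat on independent cultures, and report under ClinGen's PS3/BS3 and splicing guidance. Copper treatment should never await these results.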